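You might think a light-activated disinfectant coating feeble because the bare plastic beneath it also clears bacteria from water. But bare, roughened plastic probably traps cells, while the coated surface removes few in darkness. Subtract the bare result and you discard real killing.

Likewise, a fluorescent tension sensor with one anchor removed should report no pull, yet it can show a stronger apparent pull than the intact sensor, for unproven reasons. Subtraction then gives negative tension. Both references move the reading in the direction being sought.

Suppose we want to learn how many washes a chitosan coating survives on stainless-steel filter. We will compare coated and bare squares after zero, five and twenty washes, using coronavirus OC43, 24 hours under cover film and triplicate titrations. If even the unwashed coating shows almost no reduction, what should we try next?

Notice that our only zero is a material that could act by itself. Whatever such a reference accomplishes gets deducted from the treatment. Here the steel stands where the rough plastic and the clipped sensor stood, so we could abandon a working coating before learning anything about washing.

Bare steel filter can cut recoverable OC43 by roughly 4.5 log beyond natural decay in a wet day. A tie with it doesn't show inactivity. Repeat with three empty sterile plastic dishes, matching inoculum, film, time and recovery. Plastic minus bare steel, in log titres, gives the metal's contribution. Since washing may expose metal, follow durability with a drying test: 75 µL on 2.5 cm squares and on plastic, uncovered in a safety cabinet for about three hours. Confirm that bare steel stays near plastic, then compare the washes.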